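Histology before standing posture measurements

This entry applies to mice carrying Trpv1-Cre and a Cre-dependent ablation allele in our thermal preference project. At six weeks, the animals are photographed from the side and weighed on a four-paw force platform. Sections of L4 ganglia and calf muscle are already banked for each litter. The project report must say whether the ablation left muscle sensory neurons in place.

1. Collect trunk tissue from ablated mice and littermates. Trpv1 is active embryonically in some back muscle proprioceptors, exposing them to Cre. The banked sections chiefly represent limb proprioceptors, which follow a different genetic program.
2. Count parvalbumin/Runx3 cells per ganglion, reporting T6-T9 and L3-L4 individually. The visible deficit equals the subtype's proportion times its fractional loss. Halving the back population removes roughly 30% of thoracic proprioceptors but just 5% of lumbar ones.
3. Count innervated spindles and tendon organs in corresponding areas of erector spinae and calf after VGLUT1 and neurofilament staining. Avoid percentages, which conceal spindles that never developed.
4. Score VGLUT1 contacts on ChAT-positive somata and proximal dendrites in thoracic and lumbar cord. Separate the motor columns, because the vulnerable afferents contact the median column and the lateral column serves as the limb control.
5. State the outcome for back and limb separately. Lineage evidence alone proves neither cell death nor altered stance, but a measured back deficit rules out crediting posture changes solely to lost heat or pain sensation.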